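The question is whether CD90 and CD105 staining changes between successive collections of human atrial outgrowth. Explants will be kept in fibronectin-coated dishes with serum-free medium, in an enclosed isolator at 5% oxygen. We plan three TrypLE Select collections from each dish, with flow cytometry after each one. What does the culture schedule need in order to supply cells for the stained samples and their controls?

Work backwards from the cytometer. Each sample consists of cells lifted from the dish, so its size depends both on how many leave the explant and on how many stay attached. Only the first collection grows on an unharvested surface.

That first collection is normal in this system. With medium changes alone, the next one is very small, even though cells can still be coming out of the tissue. Probably the enzyme has removed the fibronectin they need to grip. You could be left with too little to stain and wrongly blame exhausted explants.

The schedule therefore needs to renew the surface. Once the first cells are collected, incubate each dish with 10 µg/mL fibronectin in saline for 30 minutes, then switch to complete serum-free medium and let the explants grow on.

Is that sure to work? You can rely on a robust second harvest. Repeating the treatment for a third is reasonable, but its benefit there is not established. Build the main marker comparison on collections one and two, and recoat again to try for the third.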